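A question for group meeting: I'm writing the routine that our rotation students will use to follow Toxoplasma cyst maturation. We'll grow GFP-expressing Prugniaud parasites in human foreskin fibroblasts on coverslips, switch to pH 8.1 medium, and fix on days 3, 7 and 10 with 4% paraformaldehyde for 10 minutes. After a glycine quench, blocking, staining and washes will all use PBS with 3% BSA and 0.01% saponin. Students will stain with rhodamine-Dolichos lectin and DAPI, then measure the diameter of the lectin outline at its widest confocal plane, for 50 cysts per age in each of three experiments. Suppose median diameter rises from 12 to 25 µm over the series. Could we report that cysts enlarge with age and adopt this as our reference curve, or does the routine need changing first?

The first thing I would ask is whether the lectin can reach the wall equally well at each age. It is a large protein that must cross the host plasma membrane and the membrane around the cyst, and 0.01% saponin is a mild treatment. Its effect is also reversible, but you keep it in the block, stain and washes, so access should be maintained. The lectin binds sugars at the cyst periphery and need not penetrate the dense interior or enter the parasites. Even if staining strength varies with age, you are measuring the position of an outline, which is much less sensitive than its brightness.

Could a thicker, brighter wall simply look bigger? Confocal blur might shift each edge by a fraction of a micrometre, which cannot account for 13 µm. Fixation could alter dimensions somewhat, but all ages receive the same treatment, and a twofold difference in shrinkage is implausible. Taking the widest plane avoids glancing sections. Cysts in a thin fibroblast may spread sideways as they grow, so the result would not establish volume, but it would still be a true diameter.

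Then there is the population itself. At pH 8.1, some parasites continue growing as tachyzoites, but requiring a lectin-positive wall largely excludes those vacuoles. Rupture and reinvasion could remove large structures and add small, young ones at later times, which would tend to blunt your increase. Meanwhile, bradyzoites continue to divide slowly and the wall expands around them, so enlargement is the expected behaviour. Three independent experiments are reasonable for a change this large.

I see nothing that requires changing the routine, and I am confident in the straightforward reading. With the rise seen across your three experiments, report that cysts enlarge with age under these culture conditions, and adopt the curve as median diameter against days after the switch to alkaline medium.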